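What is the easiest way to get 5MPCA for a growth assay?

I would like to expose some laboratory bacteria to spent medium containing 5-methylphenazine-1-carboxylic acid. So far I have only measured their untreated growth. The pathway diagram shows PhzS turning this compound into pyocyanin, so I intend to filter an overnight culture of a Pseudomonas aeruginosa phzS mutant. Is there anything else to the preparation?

Spent medium does not necessarily accumulate the intermediate just upstream of a blocked enzyme. Your mutant may supply hardly any 5MPCA, making a negative assay misleading. Instead, express phzA-G, phzM and a mostly intact phzS, frameshifted at nucleotide 998, from a plasmid in E. coli K-12. Culture it overnight in LB, shaking at 30 °C, and retain selection for yield if your targets allow. Filter the cleared medium, then boost activity with 5 mM dithiothreitol right before assaying, treating controls alike. Not every lab sees the same thing, so check your filtrate by LC-MS.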